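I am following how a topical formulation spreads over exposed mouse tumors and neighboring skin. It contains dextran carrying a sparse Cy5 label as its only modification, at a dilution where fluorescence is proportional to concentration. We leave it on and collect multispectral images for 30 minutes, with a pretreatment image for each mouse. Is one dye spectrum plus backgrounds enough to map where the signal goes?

These images arise from tissue autofluorescence, the stage and a dye that is always fluorescent. A second dye component becomes useful when a quenched probe glows with one spectrum before activation and another afterward. Your dextran has no quencher or activation step, so one is enough. Take the Cy5 reference from treated tissue and subtract its autofluorescence. Unmix with nonnegative dye, tissue and stage weights, then subtract the pretreatment dye map. Any pooling or drainage you see is part of the spreading you set out to measure.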